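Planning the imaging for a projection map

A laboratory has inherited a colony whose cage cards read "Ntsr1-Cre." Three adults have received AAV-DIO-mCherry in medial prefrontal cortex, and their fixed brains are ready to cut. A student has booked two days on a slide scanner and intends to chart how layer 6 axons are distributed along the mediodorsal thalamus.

Counterstain the injection site to learn which layer is labeled. FoxP2 marks layer 6, while layer 5a falls between the calbindin and Ctip2 bands. Then immunostain mCherry, count the cells, scan both accumbens and thalamus, and trace the colony's founder line. Scanning only thalamus could miss a strong projection, because laboratories obtain different prefrontal patterns. One consists of relatively few layer 5a cells with dense accumbens axons (GN220). The other is mostly layer 6 and corticothalamic (a line listed as GN209). Whether ancestry causes the difference remains untested, so let your sections decide.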